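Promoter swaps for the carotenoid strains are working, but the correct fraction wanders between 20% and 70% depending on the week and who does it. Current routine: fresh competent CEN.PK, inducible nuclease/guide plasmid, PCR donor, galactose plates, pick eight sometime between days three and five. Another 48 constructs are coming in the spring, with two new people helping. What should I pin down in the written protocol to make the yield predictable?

Pin down which colonies get picked, and when. Check the plasmid map first. If nuclease and guide each have a GAL1 promoter, the copies can recombine, tending to give large, unedited colonies, so specify small, well-separated ones. With one GAL1 promoter, size may not predict editing, so take a mix. Pick at a fixed time, day four or five at 30°C, and restreak before genotyping both junctions.

Next, fix the donor and cells: about 1 µg of gel-checked donor with 50 bp arms that removes the guide site, 200 ng of plasmid, harvest at OD600 0.6 to 0.8, and a timed 42°C heat shock. Standardise plates at 2% filter-sterilised galactose, washing out glucose before plating.

Include a known good swap and a no-donor control in every batch. Similar counts with and without donor suggest poor cutting or repair, or plasmid recombination.

Before spring, have both newcomers genotype 24 control colonies, large and small, to check whether size predicts editing. Eight is too few to compare yields, since a true 45% routinely gives two to six positives.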